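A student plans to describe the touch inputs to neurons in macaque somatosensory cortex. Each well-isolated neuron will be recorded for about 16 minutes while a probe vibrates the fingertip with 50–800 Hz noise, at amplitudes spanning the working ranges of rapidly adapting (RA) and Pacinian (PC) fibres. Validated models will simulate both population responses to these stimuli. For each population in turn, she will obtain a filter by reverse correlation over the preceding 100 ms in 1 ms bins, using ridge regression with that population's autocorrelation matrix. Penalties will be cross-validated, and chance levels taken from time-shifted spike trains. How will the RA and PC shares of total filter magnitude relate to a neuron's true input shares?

Reverse correlation was developed for inputs that the experimenter could make independent, such as white noise. Dividing by an input's autocorrelation extends it to temporally correlated signals, but still assumes that any omitted input is uncorrelated with the one being fitted.

Her inputs lack that property. RA and PC fibres follow the same vibration, overlap in frequency sensitivity and both fire more as amplitude rises. Each separate filter will therefore contain its own contribution plus whatever it can predict of the other's. This would be negligible only if the populations were nearly uncorrelated at all relevant lags. Their different tuning reduces the correlation, but it should remain substantial. As a rough illustration, with standardized inputs correlated at 0.6, a purely RA neuron gives weights of 1 and 0.6, an apparent PC share of 38%.

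Cross-validation won't remove the borrowed filter, because it really predicts spikes. It can also beat the time-shifted baseline, since shifting destroys the stimulus locking responsible for it.

Her shares will generally look more evenly mixed than the true ones, and single-input neurons will appear convergent. She should put both populations on a common scale and fit them jointly, using the full covariance matrix including the RA–PC cross terms. Simulated pure-RA and pure-PC neurons will then show how much leakage remains from regularization.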